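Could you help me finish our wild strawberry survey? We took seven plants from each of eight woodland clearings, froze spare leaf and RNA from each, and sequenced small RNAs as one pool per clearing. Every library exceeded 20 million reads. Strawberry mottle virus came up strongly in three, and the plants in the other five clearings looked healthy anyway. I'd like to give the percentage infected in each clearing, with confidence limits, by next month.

Spend the month on the saved samples. Infected plants can make very little viral small RNA, depending on virus level and silencing activity, so those five clearings could be largely infected. Neither healthy leaves nor strong signals elsewhere rule that out.

1. Compile candidates from your contigs and local records, including newly described regional viruses, and map all libraries against them.
2. Assay all eight pools for each candidate by RT-PCR, after checking primers against your contigs. The five quiet pools matter most, as I can't predict the miss rate in strawberry.
3. Use positive and negative controls, sequence the bands, and repeat surprising positives from spare leaf.
4. Assay the seven plants separately wherever the pool is RT-PCR positive.
5. Report 100 × positives ÷ plants tested, with exact binomial limits. Expect wide limits with seven plants.

If time runs out, report at least one infected plant in each of three clearings. For the others, write "not detected by small RNA sequencing; number infected undetermined," and leave out percentages and limits.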